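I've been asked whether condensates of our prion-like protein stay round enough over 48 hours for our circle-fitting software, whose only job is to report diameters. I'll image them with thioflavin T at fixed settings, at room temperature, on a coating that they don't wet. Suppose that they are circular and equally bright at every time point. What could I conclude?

Spreading on the glass would be the common objection, but the non-wetting coating answers it.

An unchanging picture of an ageing material does give me pause, since appearance can hold steady while molecular structure alters. Condensates can look this way in a sample that is forming amyloid, and someone using the images to date conversion could miss it completely.

But that mistake requires an inference from appearance to structure, and my question stops at the outline. A circular object has a measurable diameter whether or not the sample contains fibrils, and light microscopy is the proper tool for seeing its shape.

I could conclude that the condensates remain round and suitable for circle fitting over 48 hours. I'll take the images and run the software as intended.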